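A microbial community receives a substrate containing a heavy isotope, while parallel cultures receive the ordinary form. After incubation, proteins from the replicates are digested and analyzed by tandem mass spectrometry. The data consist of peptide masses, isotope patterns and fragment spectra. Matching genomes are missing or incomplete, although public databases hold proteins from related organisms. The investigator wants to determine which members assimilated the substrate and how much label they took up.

The procedure follows from how a spectrum acquires a sequence.

An isotope pattern shows uptake, but only a sequence identifies the organism. Without genomes, candidates must be predicted de novo from fragments. Label distorts those fragments, so expect prediction to work up to about 5% carbon-13 and fail from 25%. Hence, sequence unlabeled or lightly labeled material, and add an equal amount of unlabeled peptides to heavy samples before measuring them. Heavy material alone is unusable.

Next, a peptide is usually fragmented many times. Clean spectra give its true sequence, while incomplete ones give variants of the same mass, generally with lower confidence. If all enter the database, each variant competes on the spectrum it was fitted to. It can beat the truth, and it easily beats decoys that had no such advantage. Only the winner is reported, so rejecting it later recovers nothing. Hence the central step is to filter pooled predictions beforehand, starting above a Casanovo score of 0.99. The entries are already peptides, so search without cleavage at a 1% false discovery rate, then quantify label with MetaProSIP.

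The net effect of tightening equals the true peptides released from competition minus the true peptides excluded. The first term can be the larger, but it appears only in a new search. Hence, search afresh at several cutoffs and maximize labeled peptides shared by at least two samples and matching plausible references. Examine reassigned spectra, because the mechanism has had little direct testing and diverse communities may need another threshold.

To estimate error, include an absent organism's tryptic peptides at r entries per target entry. Finding E of them implies about E/r chance matches among T target identifications, giving a false proportion of E(1 + 1/r)/(T + E), ideally near 1%. Fitted variants are not chance matches, so also monitor the fraction matching no reference.

Lastly, peptides are shared between species, and leucine and isoleucine weigh the same. Merge those residues, assign lowest common ancestors, require three replicated peptides per taxon, and investigate unassigned or unexpected labeled sequences by similarity search. Rare members may still escape detection.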